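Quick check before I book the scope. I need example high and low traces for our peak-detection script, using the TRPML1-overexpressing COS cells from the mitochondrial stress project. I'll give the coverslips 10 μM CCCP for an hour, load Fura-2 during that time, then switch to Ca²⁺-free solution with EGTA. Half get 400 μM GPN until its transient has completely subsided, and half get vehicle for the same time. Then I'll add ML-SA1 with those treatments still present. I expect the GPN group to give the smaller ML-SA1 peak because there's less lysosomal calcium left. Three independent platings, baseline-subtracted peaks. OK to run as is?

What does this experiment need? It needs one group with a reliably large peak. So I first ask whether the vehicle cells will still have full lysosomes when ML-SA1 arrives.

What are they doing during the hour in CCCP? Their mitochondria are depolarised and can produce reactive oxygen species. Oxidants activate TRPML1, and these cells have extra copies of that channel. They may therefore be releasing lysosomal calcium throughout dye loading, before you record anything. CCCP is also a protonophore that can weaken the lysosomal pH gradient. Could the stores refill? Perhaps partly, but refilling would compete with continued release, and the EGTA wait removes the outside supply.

Does a partly drained store mean a small peak? Not necessarily. The peak depends on how fast release outruns clearance, and channels sensitised by oxidants release faster. The balance has to be measured, and the limited experimental evidence points one way: after an hour of 10 μM CCCP, overexpressing cells give a smaller GPN response but a larger ML-SA1 peak than untreated cells. So the high trace should survive, and any effect on lysosomal pH evidently doesn't abolish it.

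Could that sensitisation reverse your comparison? No, because both groups get the same CCCP and spend the same time in EGTA. The only difference is that one then has its remaining lysosomal calcium discharged by GPN. However readily those channels open, they have little left to release. GPN stays present, which limits refilling, and there is no external calcium to enter through channels at the cell surface.

Could the GPN transient contaminate the second peak? You wait until it has subsided and subtract the baseline. GPN may also release some calcium from the endoplasmic reticulum, but that wouldn't enlarge the later response, and a script test makes no claim about mechanism.

Yes, book the scope and run it as is, with your three platings. I expect a clear ML-SA1 peak in the vehicle group and a smaller one after GPN.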